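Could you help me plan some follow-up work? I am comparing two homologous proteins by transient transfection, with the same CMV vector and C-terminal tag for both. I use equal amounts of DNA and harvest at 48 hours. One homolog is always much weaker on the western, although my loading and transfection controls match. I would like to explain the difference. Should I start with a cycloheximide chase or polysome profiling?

Hold off on both until you have tried another backbone. Your design assumes that the vector affects the homologs equally, but it can throttle one far more than the other while all your controls look perfect.

Find a vector with a different 5′ untranslated region by inspecting the stretch from promoter to start codon. Subclone both homologs, retaining their tags and Kozak sequences. Transfect old and new constructs together from at least two preps each, and dilute the lysates serially so that every band can be quantified.

After correcting for loading, divide the weak homolog's signal by the strong one's within each vector, and repeat the experiment. A ratio that moves means that relative expression depends on the vector. If it reaches roughly one, you have no grounds to call the homolog inherently weak. If the gap remains, your chase and an mRNA measurement become worthwhile.

I can't give you odds, because the evidence for this effect is slim, but two subclonings will test it for your pair.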